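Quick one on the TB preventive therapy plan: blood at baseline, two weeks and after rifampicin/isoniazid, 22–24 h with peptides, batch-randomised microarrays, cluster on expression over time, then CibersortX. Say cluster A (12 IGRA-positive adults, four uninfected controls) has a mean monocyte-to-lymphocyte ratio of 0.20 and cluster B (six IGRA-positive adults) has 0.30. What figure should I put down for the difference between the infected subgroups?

Let's start with 0.30 minus 0.20, which is 0.10, and ask how much the four controls could distort it. Cluster A's sixteen ratios sum to 3.2. If the controls average c, the twelve infected adults average (3.2 − 4c)/12, so the infected subgroup difference is 0.10 + (c − 0.20)/3.

Now we try some values. Controls at 0.15 give a difference of about 0.08, and controls at 0.25 give about 0.12. To erase the gap they would need a ratio of −0.10, which is impossible. Since they clustered with those twelve on expression, we expect them to be fairly similar, so pooling probably shifts the answer by no more than roughly 0.02.

We should also remember that monocytes adhere and change expression over 22–24 hours, and that the clusters and CibersortX estimates come from the same data. That limits treating the ratio as a circulating cell count or as independent validation of the clusters, but it still describes these samples.

We can put down about 0.10, with B roughly 1.5 times A, labelled as a CibersortX-estimated ratio in cultured blood. For the exact figure in the final table, we drop the four controls and compare the twelve with the six.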